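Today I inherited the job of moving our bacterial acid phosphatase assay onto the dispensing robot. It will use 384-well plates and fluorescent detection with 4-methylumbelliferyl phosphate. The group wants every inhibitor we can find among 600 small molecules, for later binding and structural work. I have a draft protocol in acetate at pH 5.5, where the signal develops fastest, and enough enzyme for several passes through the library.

My first instinct is to spend the spare enzyme on more concentrations, but a second pH should come first. Changing the detector does nothing about the enzyme's chemistry. A compound that speeds it up in acid may inhibit it at pH 8, and the draft would throw that compound away.

I will dispense the whole library twice at 100 µM, into acetate and into Tris at pH 8, with matched salt and additives. The alkaline plates will probably be slow, so I will give them more time or enzyme and check linearity separately.

Methylumbelliferone fluorescence depends on pH, so both sets need stopping at the same alkaline pH. I also need enzyme-free wells containing each compound. My score will be the blank-corrected rate divided by the vehicle rate in the same buffer.

I will keep two columns and never merge them. Reproducible inhibition beyond control scatter in either earns a place, and stimulators get a dose series across pH. Support for reversal is slim and comes from another substrate, so I will have to see whether it appears here.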